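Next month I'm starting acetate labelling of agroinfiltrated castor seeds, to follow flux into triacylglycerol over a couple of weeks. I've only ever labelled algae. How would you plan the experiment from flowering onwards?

I'd hand-pollinate and tag female flowers in weekly batches, then infiltrate at about 40 days, when oil synthesis is fastest. Seeds injected at 30 days or younger nearly all abort within three weeks, while by 50 days synthesis is slowing. Cultivar and temperature can shift this, so pilot 35, 40 and 45 days, checking endosperm filling, reporter expression and capsule retention through the full fortnight. Allow for losing half or more by injecting at least 25 capsules for every ten you need, and include age-matched empty-vector and untouched controls.

Rather than chasing one pulse for a fortnight, harvest at about 3, 7 and 14 days after infiltration and label fresh endosperm slices. Start with 1 mM carbon-14 acetate in MES at pH 5.8 with sucrose, sampling over six hours from at least four plants.

Quench in hot isopropanol, because castor lipase is very active, then separate lipids by TLC and count them. Hydroxylated triacylglycerols run as several bands, so run castor oil alongside. Unlike your algae, this tissue contains ricin, so agree waste handling beforehand.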